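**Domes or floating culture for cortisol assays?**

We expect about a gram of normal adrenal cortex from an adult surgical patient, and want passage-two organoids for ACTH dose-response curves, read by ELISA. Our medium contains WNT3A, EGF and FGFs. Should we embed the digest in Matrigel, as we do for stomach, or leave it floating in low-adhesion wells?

**Best answer**

Ask whether one cell can make an organoid, or whether many must join up. Embedding serves self-sufficient founders well, but probably keeps weakly dividing cells from collecting into a structure.

Stomach has such founders, whereas adult adrenal cells proliferate little and rely on self-assembly. In Matrigel they grow adherently and are mostly lost when passaged, so you could use up the specimen before running a curve.

Float them, which is the better-supported choice, although the evidence is still slim. Treat 24-well plates with 1.6% Pluronic F-127 for two hours at room temperature and rinse twice with PBS. Add about 30,000 cells per well, with no matrix, and retain the aggregates when feeding every three days. Look for floating organoids within a week, and finish your curves by passage three, after which growth falls away.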